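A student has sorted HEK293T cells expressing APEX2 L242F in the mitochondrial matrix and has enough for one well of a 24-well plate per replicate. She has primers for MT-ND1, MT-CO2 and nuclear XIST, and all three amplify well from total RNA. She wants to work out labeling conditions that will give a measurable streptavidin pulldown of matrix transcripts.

Tagged RNA accumulates roughly as labeling rate × time. At the conventional 0.5 mM, probe supply restricts that rate, so adding probe increases recovery. Specificity, however, depends on how far radicals travel. Aniline radicals may die sooner, which could explain why biotin-aniline remains selective at 5 mM while biotin-phenol does not. Therefore, load 5 mM biotin-aniline, itself nearly harmless, for 30 minutes at 37°C, and quench after 10 seconds of 1 mM peroxide. This dose is no proven optimum. Verify against 0.5 mM that MT-ND1 recovery improves without its ratio to XIST recovery falling.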